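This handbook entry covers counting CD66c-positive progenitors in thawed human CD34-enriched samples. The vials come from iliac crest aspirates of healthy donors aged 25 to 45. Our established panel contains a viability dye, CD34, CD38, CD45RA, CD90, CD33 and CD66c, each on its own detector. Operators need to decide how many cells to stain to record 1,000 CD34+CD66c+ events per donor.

Expecting a small CD66c gate is unsafe in second-trimester fetal liver, where CD66c and CD33 are widespread among CD34+ cells. These vials contain adult marrow, so the customary expectation of a small granulocytic subset applies.

1. Budget for the positive gate, because it will limit the count. Use the panel's usual marrow frequency, ordinarily a few percent of CD34+ cells.
2. Divide the event target by the product of frequency, viability, CD34 purity and recovery, since each reduces the usable yield. Planning values of 0.03, 0.85, 0.90 and 0.60 call for about 73,000 cells, so staining 100,000 leaves a margin.
3. Block Fc receptors and stain as usual, with a fluorescence-minus-one tube, because modest background can distort a small gate.
4. Gate live CD34+ singlets and count the CD66c-positive tail. Excluding dead cells and doublets removes common sources of false positives.
5. Record each donor's measured percentage and event count, because donors vary. If the count falls short, acquire more of the sample.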